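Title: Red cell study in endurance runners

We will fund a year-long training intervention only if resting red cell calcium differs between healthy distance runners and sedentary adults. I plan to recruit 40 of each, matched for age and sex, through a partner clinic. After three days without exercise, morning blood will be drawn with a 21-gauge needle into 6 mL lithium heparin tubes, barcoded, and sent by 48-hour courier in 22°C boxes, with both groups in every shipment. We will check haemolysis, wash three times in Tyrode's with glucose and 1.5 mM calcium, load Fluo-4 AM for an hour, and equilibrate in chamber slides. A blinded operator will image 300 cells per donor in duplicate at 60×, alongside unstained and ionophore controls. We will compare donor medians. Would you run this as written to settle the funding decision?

A red cell keeps its calcium low by continuously spending ATP to pump it out, and its ATP comes entirely from glycolysis. So we should ask what it has to live on between the arm and the microscope.

The heparin tube holds about 5 mM glucose, with no added nutrients. At room temperature, blood consumes roughly 0.3 to 0.5 mM per hour, so the supply probably runs out within the first day. Lactate accumulates, pH drops and ATP then falls. Heparin leaves plasma calcium available, so the cell spends the second day with weakening pumps against an enormous inward gradient. Calcium can rise, triggering potassium loss and shrinkage well before the cell bursts, though findings on this rise in room-temperature heparin vary from lab to lab. A clean haemolysis check would therefore offer little reassurance.

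Could washing and loading in glucose rescue it? Partly, but we would then be measuring recovery from starvation, and the most damaged cells may be lost in the washes. Shipping both groups together equalises the journey without equalising their response to it. Runners often have younger red cells, which may tolerate storage better, creating a difference absent in circulation. Equally, shared damage could bury a real difference. Unstained and ionophore controls show that the dye responds, but cannot tell us what calcium was at collection.

The other steps look reasonable. Three days of rest should remove most acute exercise effects, a 21-gauge needle limits shear, and calcium in the wash avoids artificially draining the cells. Haemoglobin attenuates fluorescence, but Fluo-4 remains a practical choice for red cells.

I would not run this as written, because I am quite confident that transit could distort the funding decision in either direction. The one change is to measure fresh blood, starting washes within roughly two hours of collection, with the same delay in both groups. We can do that by bringing donors to the microscope or by imaging at the clinic.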